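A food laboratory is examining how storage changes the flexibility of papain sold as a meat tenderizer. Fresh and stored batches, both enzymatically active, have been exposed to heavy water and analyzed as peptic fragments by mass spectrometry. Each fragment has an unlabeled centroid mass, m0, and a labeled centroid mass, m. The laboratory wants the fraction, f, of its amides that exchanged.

With maximum mass gain N and label retention r, m − m0 = fNr. Complete deuteration gives mFD − m0 = Nr, so f = (m − m0)/(mFD − m0).

This requires the fragment to survive control preparation. Yet a protease may cut itself at its target residues even in 6 M guanidine, eliminating mFD. Therefore, inhibit papain with E-64 before denaturing it. That covalent adduct shifts the catalytic fragment, whose mFD must then come from a parallel uninhibited control, provided it survives. The risk is extrapolated from another protease, so check whether inhibition restores missing fragments.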